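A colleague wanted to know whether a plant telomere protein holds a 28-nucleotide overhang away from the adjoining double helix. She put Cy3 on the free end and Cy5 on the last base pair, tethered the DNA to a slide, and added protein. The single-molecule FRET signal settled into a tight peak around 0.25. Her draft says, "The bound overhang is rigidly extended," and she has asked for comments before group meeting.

Accepting that sentence could turn a mobile complex into a rigid one on paper. A tip that bends back and lands on another face of the duplex may remain far enough from Cy5 to give only a modest signal. So far, she can say that no close approach between the labeled sites was detected at her time resolution, and that looping toward other sites remains possible.

The most useful revision is to move the acceptor. She should leave Cy3 on the tip and compare Cy5 at the junction, about four base pairs in, and about eight base pairs in, keeping everything else the same. Transfer follows E = 1/[1 + (r/R0)^6], where r is the dye separation and R0 is the Förster radius, about 5.4 nm. A 2 nm decrease can therefore raise E from 0.4 to 0.9. Shifting a label by four or five base pairs moves it about 1.5 nm and almost halfway around the helix. The deepest site may overshoot, which is why she needs all three.

Each construct needs its own bare DNA measurement and bound baseline. She should then record at 100 ms per frame or faster and read hundreds of traces individually, allowing for subsecond spikes in only a minority of them. After reporting the dynamic fraction, she can compare distributions from the dynamic traces. The widest reproducible range identifies the construct for kinetics, while the highest efficiency points to the closest approach. That location is approximate because dye orientation and surroundings also change.

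Any spikes must belong to the bound complex. They should persist after free protein is flushed out and should not vary with protein concentration, and competitor DNA should not strip the protein. Efficiencies above that of folded bare DNA would argue against refolding, and a labeled protein would help confirm occupancy.

This effect is documented for only one system in vitro. Her overhang may really be extended, and the comparison will test that.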